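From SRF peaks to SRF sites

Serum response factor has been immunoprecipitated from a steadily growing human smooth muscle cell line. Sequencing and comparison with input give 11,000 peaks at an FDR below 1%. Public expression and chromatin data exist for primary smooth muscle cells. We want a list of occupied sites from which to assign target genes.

Calls comprise true binding, sampling noise, and experimental artifacts. The FDR controls only the noise. True SRF binding largely requires open DNA, whereas errors can arise anywhere.

Let f be the fraction of calls in closed chromatin, and let a and c be the validation rates of accessible and closed calls. Then:

Overall validation rate = (1 − f)a + fc.

With c small, this approaches (1 − f)a. Since f can exceed a quarter, mostly through distal calls, removing them raises the rate substantially, to a. Therefore, keep only peaks whose strongest 250 bp overlaps a DNase-sensitive region in the related primary cells.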